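To measure competition between cells, fly geneticists ask how much of a developing wing a slow-growing population covers. For unknown reasons, it covers more in females. So a sample of unsexed larvae that happens to be rich in females can look like a rescue.

Now take plankton surveys from merchant ships. Over decades, the sampled waters can show cooling while the region warms, possibly because routes drift toward colder places. In both cases, a change in what gets sampled can pass for a change in the thing studied.

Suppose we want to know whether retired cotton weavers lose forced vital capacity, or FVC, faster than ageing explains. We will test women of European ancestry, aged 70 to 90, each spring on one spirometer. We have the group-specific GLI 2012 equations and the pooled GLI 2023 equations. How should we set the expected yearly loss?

Our benchmark is itself a trend across different people, so it will lean toward whoever becomes more common along the way. For female larvae, or colder water, read Europeans, who have the largest volumes and dominate GLI 2023's oldest data. Expected loss shrinks, and we could blame cotton for the difference.

With one weight per group and sex at all ages, GLI 2023 probably took that changing mix into its curve. At average height, it climbs above every 2012 FVC prediction after about 78 in women and 91 in men, lowering percent predicted. Women's relative decline over ages 65 to 95 is about a third smaller. So calculate 100 × [P(age) − P(age + 1)] / P(age), where P is predicted FVC, under both GLI 2023 and GLI 2012 Other, which averages the groups while preserving their trajectory. If the conclusions differ, report both, since we don't know which better describes healthy ageing.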